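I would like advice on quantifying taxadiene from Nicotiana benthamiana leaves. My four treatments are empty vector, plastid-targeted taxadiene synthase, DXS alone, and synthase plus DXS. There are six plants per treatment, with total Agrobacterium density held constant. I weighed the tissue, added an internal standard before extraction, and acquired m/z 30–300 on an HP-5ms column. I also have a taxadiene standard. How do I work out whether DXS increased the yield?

Ordinary peak integration suits this experiment. Taxadiene measurements in this plant can mislead when HMG-CoA reductase (HMGR), especially its truncated form, is overexpressed. That raises a native compound which nearly coelutes and shares m/z 272, 257, 122 and 107. It is recognized by its extra ions, 218, 203, 175 and 147, and by its presence without the synthase.

None of your treatments contains HMGR. Your booster is DXS, the entry enzyme of the plastid methylerythritol phosphate pathway, which supplies your synthase. The cause of that false gain is absent, so you can proceed with the runs you have.

1. Identify taxadiene by matching its retention time and full spectrum to your standard. As usual, confirm that the peak is missing from the empty-vector and DXS-only samples.
2. Integrate m/z 122 with the same baseline rules throughout, using 272 as a qualifier. Integrate the internal standard too.
3. Run a dilution series of taxadiene with a fixed amount of internal standard. Fit the area ratio against the mass ratio, and check that your samples lie in the linear range. Dilute and rerun any that overload the detector.
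4. Convert each sample's area ratio to a mass ratio using that line. Multiply by the mass of internal standard added and divide by tissue weight to obtain micrograms per gram.
5. Treat each plant as one replicate, averaging any repeat injections first.
6. Compare synthase plus DXS with synthase alone using Welch's t-test on the log yields. Exponentiate the difference in means and its confidence limits to obtain a fold change and interval.
7. Plot the individual plants and report both absolute yields and the fold change.

A severalfold increase would be biologically reasonable with DXS. If the interval lies above one, report that DXS raised taxadiene yield under your conditions.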